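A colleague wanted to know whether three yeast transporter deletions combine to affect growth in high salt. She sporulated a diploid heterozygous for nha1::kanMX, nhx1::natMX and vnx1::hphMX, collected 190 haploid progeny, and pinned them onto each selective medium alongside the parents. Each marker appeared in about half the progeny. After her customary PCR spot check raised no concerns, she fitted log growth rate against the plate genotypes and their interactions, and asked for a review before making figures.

Her genotyping is appropriate, and she can proceed to the figures. The thing to look for in a cross with several marked deletions is whether one was followed with dsdAMX. Growth on D-serine can give many more wrong calls than antibiotic resistance does, which weakens estimated effects and can sometimes invent interactions. Parents cannot represent every progeny background, and errors in opposite directions leave the ratios looking normal. A locus scored that way would need molecular confirmation throughout the population.

Her three cassettes are scored on G418, nourseothricin and hygromycin. No call depends on D-serine, and plate scoring backed by a spot check is the normal standard for these markers. There is no reason to add PCR for all 190 strains.

She should keep the plate genotypes, leave any unresolved spots as missing, and check the model's residuals as usual. The figure should show individual growth rates for all eight classes, accompanied by the interaction estimates and their confidence intervals.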